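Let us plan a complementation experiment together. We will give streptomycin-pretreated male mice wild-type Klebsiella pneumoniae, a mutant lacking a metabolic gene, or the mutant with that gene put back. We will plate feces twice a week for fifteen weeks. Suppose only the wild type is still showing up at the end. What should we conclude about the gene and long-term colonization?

So far, you can conclude only that shedding was not fully restored. In this model, derivatives of one strain can stay inside for two to three months after feces turn negative. A complemented mutant can even match wild type in proximal intestine and colon, at roughly 10 to 100 times the nominal fecal detection limit. Nobody knows why feces miss it.

So keep every mouse to week fifteen. Dilute and selectively plate proximal intestine, ileum, cecum and colon contents separately. Record each site's load, detection limit and fraction positive. Judge internal rescue from those, and report shedding duration separately.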